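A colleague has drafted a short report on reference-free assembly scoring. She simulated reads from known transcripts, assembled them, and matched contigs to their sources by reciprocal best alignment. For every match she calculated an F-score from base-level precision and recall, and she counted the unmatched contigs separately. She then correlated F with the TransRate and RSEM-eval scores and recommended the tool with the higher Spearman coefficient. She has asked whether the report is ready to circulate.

The recommendation needs a second analysis. An accurate contig nested in a longer one can lose its reads to that contig and receive a bottom score. F ignores redundancy, so a cluster of these cases can determine which tool comes first.

She should plot each score against F, looking for accurate contigs along the bottom. She should then flag TransRate's minimum scores and RSEM-eval scores at or below zero, checking the latter rule against assigned reads. Containment and near-zero read counts will help distinguish redundancy from misassembly.

Her existing correlations should stay, with tied ranks averaged. Beside them belong both correlations recalculated after excluding contigs flagged by either tool. Each version needs its contig count and a paired bootstrap interval around the difference, and the report should give the flagging rules and totals per tool. The reduced set cannot replace the full one, because it was selected on the scores being judged.

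Her recommendation stands if both versions favour the same tool. Otherwise, she should conclude that the ranking depends on bottom-scored contigs.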